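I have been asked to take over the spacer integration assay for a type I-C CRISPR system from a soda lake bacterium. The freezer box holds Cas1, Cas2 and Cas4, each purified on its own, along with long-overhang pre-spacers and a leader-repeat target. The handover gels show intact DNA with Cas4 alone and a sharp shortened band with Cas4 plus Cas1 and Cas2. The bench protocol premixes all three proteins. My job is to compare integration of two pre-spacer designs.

First I need to settle whether premixing suits these proteins. It can fail with separately purified type V-A proteins, where Cas1 can silence Cas4 and untrimmed DNA never becomes an integration substrate. The remedy there is to let micromolar Cas4 work alone first.

My gels show the opposite dependence. This type I-C Cas4 does nothing alone and cuts when the integrase is present. A solo incubation would accomplish nothing, and the proteins belong together. I will keep the existing protocol.

I will premix the three proteins in the established buffer with fresh reductant, divide the mixture, and add equal amounts of each pre-spacer along with the target. Both reactions will get the same time and temperature, followed by EDTA, proteinase K and denaturing PAGE. Each design also gets a no-Cas4 lane, and a pre-trimmed substrate will confirm that the integrase is still active. I will compare the product bands across repeats, and sequence junctions if anyone wants conclusions about PAM removal or orientation.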